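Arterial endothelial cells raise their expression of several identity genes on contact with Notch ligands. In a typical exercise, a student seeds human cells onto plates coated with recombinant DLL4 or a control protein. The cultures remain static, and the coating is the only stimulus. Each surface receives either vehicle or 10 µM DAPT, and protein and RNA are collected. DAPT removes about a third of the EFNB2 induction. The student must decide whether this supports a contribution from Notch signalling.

A partial loss requires special care when the stimulus is the Piezo1 agonist Yoda1. DAPT can reduce the resulting calcium entry by something like 30%, so an output may shrink without Notch being involved. Although the evidence is limited, such experiments call for calcium recordings with the inhibitor present and corroboration with the ADAM10 inhibitor GI254023X.

Here, however, DLL4 engages the receptor directly. There is no Yoda1-evoked calcium entry for DAPT to weaken, and the ordinary inhibitor comparison is appropriate. Proceed as follows.

1. Confirm that the ligand worked. Cleaved Notch1 should be higher on DLL4 than on the control coating, as should established targets such as HES1 and HEY1.

2. Confirm that DAPT suppressed cleavage and those targets. Check that solvent concentration, attachment and viability are comparable across groups.

3. Normalise EFNB2 to stable reference genes, then express all four groups relative to the control coating with vehicle. Use that shared reference for the blot too, because DAPT can push basal cleaved Notch1 too close to background to serve as a denominator.

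4. Working on a linear scale, calculate induction as expression on DLL4 minus expression on the control coating, separately for vehicle and DAPT. The fraction removed is 1 − (induction with DAPT / induction with vehicle).

5. Repeat the calculation for each independent culture and report the mean with its confidence interval.

If the controls behave and the decrease is reproducible, the student should conclude that EFNB2 induction depends partly on γ-secretase, supporting a contribution from Notch. The remaining induction is not necessarily Notch-independent, since inhibition may be incomplete. As usual, a claim about Notch1 in particular would require NOTCH1 knockdown, because γ-secretase also cleaves other Notch receptors and unrelated proteins.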